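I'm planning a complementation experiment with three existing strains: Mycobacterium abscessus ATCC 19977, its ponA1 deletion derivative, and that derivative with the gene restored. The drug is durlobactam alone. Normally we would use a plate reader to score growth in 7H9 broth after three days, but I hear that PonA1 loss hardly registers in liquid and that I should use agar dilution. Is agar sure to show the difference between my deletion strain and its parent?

Yes, provided the deletion strain is what its label says. In ATCC 19977, loss of PonA1 takes the durlobactam MIC from about 8 mg/L to more than 128 mg/L on 7H10 agar at five days. In 7H9 at three days the shift is twofold or nothing. Having an instrument score those wells leaves you with the same broth assay, and with essentially no MIC difference for the restored gene to reverse.

Here is how to set it up.

1. Dispense 7H10 agar into 48-well plates, with durlobactam in twofold increments from roughly 1 mg/L up to at least 128 mg/L. Give every strain a well without drug.

2. Dilute all three cultures to an OD600 of 0.05, and place 15 µL on each well. Run them together, with the parent serving as both baseline and type strain control.

3. Leave the plates for five days. A temperature of 37 °C is a sensible pick.

4. Confirm growth in the drug-free wells, then read by eye the lowest concentration that prevents growth. If the deletion strain grows at your top concentration, report its MIC as greater than that value.

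5. Repeat with fresh cultures. A reproducible fourfold rise is a serviceable laboratory cutoff, and the deletion should clear it easily. Whether the restored strain returns to the parent's level is what your experiment will tell you.

If the deletion strain looks like its parent on agar, check the plates and sequence ponA1 to confirm the strain's identity.

When writing up, give the medium and day beside each value. It is tempting to credit growth on a surface, but the formats also differ in medium and duration, and any of these might produce the gap. Nor should you assume that either value tells you how an infection would respond. Make five-day agar the primary readout for your complementation.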